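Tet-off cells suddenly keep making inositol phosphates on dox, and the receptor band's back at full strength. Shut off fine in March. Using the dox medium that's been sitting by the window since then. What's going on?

Your doxycycline has most likely gone off. It degrades in light and in warm medium, and in Tet-off cells that lets the receptor come back on.

1. Discard that bottle and make fresh stock at 1 mg/ml in water. Keep aliquots in the dark at −20°C.
2. Add it to fresh medium just before use, at your March dose (typically 10 to 100 ng/ml), and replace it every 48 hours.
3. Compare fresh dox, no dox and a saved sample of the old medium. Blot after three to five days, since existing receptor needs time to clear.

If fresh dox shuts it off, you're done. If not, the line has probably drifted, so thaw an early vial. That's worth doing anyway if the receptor has been on for weeks.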